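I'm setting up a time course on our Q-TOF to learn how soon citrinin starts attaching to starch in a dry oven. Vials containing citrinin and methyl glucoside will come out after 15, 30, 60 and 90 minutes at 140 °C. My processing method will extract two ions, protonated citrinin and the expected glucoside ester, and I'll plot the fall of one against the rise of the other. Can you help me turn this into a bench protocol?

Put real starch in the vials. Methyl glucoside makes more citrinin disappear under dry heat, yet yields traces of identifiable conjugates at best, so your falling curve would not measure binding.

1. For each time point, combine 100 mg soluble starch, 100 µL water and 200 µL citrinin at 1 mg/mL in acetonitrile. Also prepare two starch vials without citrinin and one vial of citrinin alone.
2. Let everything evaporate overnight, then heat uncapped at 140 °C. Begin with 60 minutes, the standard duration.
3. Just before digestion, add the same dose of citrinin to one of the heated starch-only vials. This tests whether the hot digestion itself makes conjugates.
4. Give each vial 2 mL water and 100 µL heat-stable α-amylase, and hold at 95 °C for 30 minutes.
5. Cool, transfer 200 µL supernatant into 800 µL acetonitrile, and spin at 15,000 g for 10 minutes. Dilute with water to 40% acetonitrile.
6. Acquire reversed-phase runs with positive electrospray. Extract m/z 369.1544 for the glucose conjugate and 531.2072 for the disaccharide conjugate, both calculated as protonated citrinin + sugar − H₂O − CO₂. Add 351.1438 for the further dehydrated glucose product. Expect 369 to lead, with the intact glucose ester roughly a hundredfold weaker.
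7. Accept peaks that fall within 5 ppm, elute ahead of citrinin, exceed twice the starch-only signal and are missing from citrinin heated alone. Both glucose products should fragment to m/z 207.10.

Now compare each co-heated sample with its late-spiked partner. If their signals are similar, first try washing out free citrinin before digestion. If both are blank, confirm detection using 20 µg citrinin and 200 µg glucose, dried, sealed and heated at 160 °C for 10 minutes, where 351 should lead. If 369 and 531 appear mainly after co-heating, run the remaining times and plot those signals beside their controls.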